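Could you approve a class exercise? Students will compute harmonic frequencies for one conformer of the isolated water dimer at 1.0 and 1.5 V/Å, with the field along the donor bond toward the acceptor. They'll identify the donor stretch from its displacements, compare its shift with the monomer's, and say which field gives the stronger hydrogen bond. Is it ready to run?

Your students will be inferring an energy from a vibration, and that can fail wherever a perturbation moves a frequency without deepening the well. The water dimer does this near 0.5 V/Å, where the donor stretch shifts red while binding marginally weakens. There, they would get the order backward.

Both your fields, however, lie well above that region. From 1.0 to 1.5 V/Å, the red shift and the binding energy against monomers in the same field grow together. The agreement is qualitative, which is all that a ranking requires.

Run it as written, and have them take the larger red shift as marking the stronger bond.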